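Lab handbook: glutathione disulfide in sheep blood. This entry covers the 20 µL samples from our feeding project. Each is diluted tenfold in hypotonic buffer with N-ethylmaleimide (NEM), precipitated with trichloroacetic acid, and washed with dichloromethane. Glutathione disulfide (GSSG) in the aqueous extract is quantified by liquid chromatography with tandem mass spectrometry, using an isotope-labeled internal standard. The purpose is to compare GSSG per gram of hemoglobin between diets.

The usual way to remove excess NEM is a dichloromethane wash, and its flaw is that some solvent stays in the aqueous layer. When that extract makes up much of a glutathione reductase cycling reaction, expect to lose about half the rate, probably through inhibition of the enzyme. Such assays call for three five-volume octanol extractions instead.

Here, however, GSSG is separated on a column and detected by mass. There is no reductase in the measurement to inhibit, so keep the dichloromethane and proceed as usual.

1. Dilute the blood immediately in buffer containing 2–2.5 mM NEM and the internal standard. NEM blocks reduced glutathione, which would otherwise oxidize during handling and inflate the result. Reserve some lysate for hemoglobin measurement.
2. After two minutes, add trichloroacetic acid to 1.5–2% and centrifuge. This removes protein and limits the time in which NEM can slowly modify GSSG.
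3. In a fume hood, shake the supernatant with dichloromethane at the volume in the validated instrument method, then spin. Excess NEM passes into the solvent, while GSSG remains in the water.
4. Transfer the upper, aqueous layer to a vial. Dichloromethane is denser than water, so keep the tip clear of the bottom layer.
5. Prepare calibrators and a blank in the same way, so that handling losses are shared and contamination is visible.
6. Inject the extracts and divide each GSSG peak area by that of the internal standard. This compensates for variation in recovery and ionization.
7. Read concentrations from the calibration line, correct for dilution, and divide by hemoglobin to allow for differences in red cell content.
8. Include replicates and spiked sheep blood, because precision and recovery need verifying for each species.

If these checks pass, compare the diets using the values as measured. No correction for solvent inhibition applies.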